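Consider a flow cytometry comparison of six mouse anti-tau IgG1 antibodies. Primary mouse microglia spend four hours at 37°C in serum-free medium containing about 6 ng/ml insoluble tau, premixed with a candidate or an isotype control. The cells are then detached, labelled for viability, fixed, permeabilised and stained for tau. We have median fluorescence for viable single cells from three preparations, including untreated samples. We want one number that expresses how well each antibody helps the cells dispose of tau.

The usual score treats higher fluorescence as better performance, but it overlooks tau destroyed before fixation. In a simple model, tau enters at rate u and is degraded with rate constant k:

dT/dt = u − kT, so T(t) = (u/k)(1 − exp(−kt)).

The signal therefore approaches a level proportional to u/k. If Fcγ receptor engagement doubled u but quadrupled k, that level would halve despite greater uptake. If an effectorless antibody left u unchanged but halved k, it would double. Brightness would select the worse clearer.

The useful quantity is thus net lowering. Define S as median fluorescence minus that of untreated cells, using a non-mouse detection antibody against a distant epitope. Dividing within each preparation cancels the staining scale:

R = S(candidate)/S(isotype).

Rank by 1 − R, largest first, across doses and preparations.

A small R could also arise from reduced u or a masked epitope. Check that an effectorless variant or anti-CD16/CD32 restores staining, and measure tau loss from the medium to assess uptake. Evidence for lowering is narrow, so use these controls to establish the direction on your cytometer.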